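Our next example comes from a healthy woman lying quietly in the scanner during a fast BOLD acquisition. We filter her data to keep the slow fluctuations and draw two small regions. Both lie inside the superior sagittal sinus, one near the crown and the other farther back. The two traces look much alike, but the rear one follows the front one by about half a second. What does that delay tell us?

Recall when a delay misleads us. Between patches of cortex, local vessels respond at different speeds, so a simultaneous trigger can mimic travel, even after global signal removal. Laboratories disagree about how widely that applies. But our two regions sit within one large vein, where no local capillary bed is responding and blood really does flow from front to back. So take the shift that maximizes their correlation and read it, as usual, as approximate transport time. Check that it repeats in a second run and follows the direction of drainage.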